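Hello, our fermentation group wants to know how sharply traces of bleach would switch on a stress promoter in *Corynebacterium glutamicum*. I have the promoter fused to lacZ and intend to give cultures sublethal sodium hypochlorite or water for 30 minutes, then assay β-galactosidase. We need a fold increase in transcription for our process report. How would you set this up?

Normally you would divide treated by untreated activity, but that assumes the enzyme keeps pace with its message. In *Mycobacterium smegmatis* exposed to cumene hydroperoxide, an *ahpC*-lacZ reporter understates the mRNA rise. Should bleach do likewise in your organism, your figure would be too low.

First, give untreated cell extract your bleach dose or water for 30 minutes, and assay with bleach-only blanks. If activity falls, use mRNA. If it holds, compare fold changes in background-subtracted activity per milligram of protein and lacZ mRNA from the same flasks, across at least three independent cultures.

For quantitative RT-PCR, include a bleach-stable reference transcript and controls without reverse transcriptase. With near-perfect efficiency, induction is 2^(ΔCt water − ΔCt bleach), where ΔCt is the lacZ threshold cycle minus the reference's.

*"Does anyone know why the enzyme falls short?"*

The cause is unsettled. Some oxidants lower its activity in *M. smegmatis* extracts, so inactivation is plausible, but so is slowed translation against a pool of old enzyme. Report mRNA unless activity survives bleach and closely matches the transcript response.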